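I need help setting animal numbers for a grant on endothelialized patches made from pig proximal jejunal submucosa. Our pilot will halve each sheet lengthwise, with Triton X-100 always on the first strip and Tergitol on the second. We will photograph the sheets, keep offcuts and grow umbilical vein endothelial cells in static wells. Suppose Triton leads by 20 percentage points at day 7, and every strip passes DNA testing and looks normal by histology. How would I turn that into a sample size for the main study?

You could not use that difference in a power calculation, because even its direction might be wrong. These sheets contain adjacent smooth and wrinkled regions, and your cut may give one to each detergent. Endothelial viability can be roughly 40 points higher on smooth tissue after a week, an estimate based on limited data from Duroc pigs. That is enough to put the poorer detergent ahead, with nothing amiss in DNA or histology. A larger study with the same layout would just estimate the biased difference more precisely.

I would get to your animal number this way.

1. For any sheets already processed, examine the photographs and offcuts to see which region each detergent received. If detergent coincided with side, repeat the comparison. Subtracting 40 points will not rescue it, since your own gap is unmeasured.
2. On fresh tissue, take off the serosa and cut lengthwise where smooth meets wrinkled.
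3. Subdivide both regions and randomly allocate pieces to the detergents within each pig and region. Budget for four groups.
4. Seed them identically and read viability after a full week. The detergent that leads on day 1 can fall behind.
5. Calculate one detergent difference per pig in each region. For the region your patches will use, find the standard deviation, s, of those differences.
6. Choose the smallest difference, d, that would change your choice of protocol. For 80% power at a two-sided 5% level, the number of pigs is approximately 7.85 × (s/d)². This runs low for small samples, so finish with a paired t-test power calculation, and try larger values of s because pilot estimates are unstable.

If the patches will use the whole sheet, give each detergent full-circumference pieces, assay them whole and take s from those differences. Otherwise, run the four-group pilot and base the grant's numbers on that.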